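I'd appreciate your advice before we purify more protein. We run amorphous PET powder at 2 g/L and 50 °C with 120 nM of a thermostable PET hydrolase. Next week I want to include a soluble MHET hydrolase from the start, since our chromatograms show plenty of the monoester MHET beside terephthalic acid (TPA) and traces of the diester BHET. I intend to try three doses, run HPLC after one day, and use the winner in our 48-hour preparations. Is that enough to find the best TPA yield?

The most important change is to choose the winner at 48 hours. Free MHET hydrolase can interfere with PET digestion immediately, even at your lowest dose, but clearing MHET earns nothing until enough would have accumulated to inhibit. After one day you could see purity rising and conversion falling with dose, and miss an intermediate optimum that appears a day later. Here is my plan.

1. Keep 2 g/L PET and 120 nM PET hydrolase. Add 0, 20, 40, 60 or 120 nM MHET hydrolase, in replicate.
2. Take samples at 12, 24, 36 and 48 hours. Keep going if the mixtures are still catching up with the control.
3. Add up the moles of TPA, MHET and BHET. Multiply by 192.2 g/mol and divide by the starting grams of PET to get conversion. TPA's share of the molar total is purity, and purity times conversion is your yield.
4. At each time, divide conversion by the zero-dose value. Anything under one is a net penalty, and the point where it passes one is your crossover.
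5. Pick the dose from the 48-hour yields, with conversion alongside so that purity cannot hide slower digestion. Repeat with a fresh dose series. An optimum near 40 nM is plausible, but it is only a starting guess.
6. Run a catalytically inactive MHET hydrolase to test for interference. Separately, spike zero-dose reactions with the MHET levels you normally see, subtracting the spike afterward, to measure inhibition.

Should you need faster early digestion, try fusions against equimolar PET hydrolase. Vary order and linker, preferring models with an unobstructed cleft. An N-terminal MHET hydrolase with a flexible 20–36-residue linker is a reasonable start, but expect many designs to fail and compare complete curves for late losses.

The mechanism is unsettled and other groups' findings are inconsistent, so let your own curves decide, and recheck if you change enzymes or raise the solids.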